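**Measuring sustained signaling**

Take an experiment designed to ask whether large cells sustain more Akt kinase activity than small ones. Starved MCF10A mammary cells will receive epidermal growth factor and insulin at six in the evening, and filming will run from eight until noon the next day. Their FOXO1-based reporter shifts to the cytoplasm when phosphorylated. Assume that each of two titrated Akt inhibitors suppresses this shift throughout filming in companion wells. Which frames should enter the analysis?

All of them belong in it. In starved MCF10A cells, this reporter is not specific for Akt during roughly the first hour after these two factors are added, and frames from that hour must be excluded. The clock runs from stimulation, however, and this movie starts fourteen hours afterward, in a period that both inhibitors support. Its opening frames are as usable as its last. Calculate each cell's median cytoplasmic-to-nuclear ratio over the full four hours, and plot it against cell size.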